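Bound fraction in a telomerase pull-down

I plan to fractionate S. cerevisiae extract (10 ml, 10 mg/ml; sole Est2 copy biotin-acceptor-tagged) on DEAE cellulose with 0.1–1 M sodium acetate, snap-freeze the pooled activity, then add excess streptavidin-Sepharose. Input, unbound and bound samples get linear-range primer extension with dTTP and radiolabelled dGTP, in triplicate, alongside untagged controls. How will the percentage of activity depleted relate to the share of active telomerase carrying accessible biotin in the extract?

I'll follow the active enzyme from the extract onward. Some is lost on DEAE, in discarded side fractions and on thawing, but those losses change the proportion only if they distinguish biotinylated from unbiotinylated telomerase. Both carry the same tag, and one biotin should barely affect the stability or elution of a large RNA-containing particle. The pool should therefore remain representative.

At the beads, could something else occupy the streptavidin? Free biotin should largely separate from the tightly retained telomerase on DEAE. Some endogenous biotinylated proteins may follow it, but 100 mg of starting protein contains roughly a few nanomoles at most, against tens of nanomoles or more of sites per millilitre of resin. With excess beads and adequate mixing, little accessible enzyme should be left behind. Nonspecific sticking or decay during incubation would look like capture, but the untagged control measures both.

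Finally, the enzyme has to turn primer into labelled product. On beads it may work less efficiently, and some may be lost in washes, so bound plus unbound activity need not equal input. Depletion, however, compares two soluble samples. With matched salt and equivalent volumes in the linear range, their signals should track the active enzyme present.

I therefore expect the percentage depleted to approximately equal the share of active telomerase carrying accessible biotin. I would calculate it as 100 × [1 − (tagged unbound/input)/(untagged unbound/input)] and use the bound activity to confirm capture. The result describes active complexes, so it need not match the biotinylated share of total Est2 protein.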